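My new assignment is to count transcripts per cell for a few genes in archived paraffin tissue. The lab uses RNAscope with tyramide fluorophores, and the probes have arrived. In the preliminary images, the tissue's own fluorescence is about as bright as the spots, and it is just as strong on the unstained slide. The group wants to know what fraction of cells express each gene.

Such images arise because fixed tissue emits light alongside the dyes. I should photobleach after hybridization and AMP1–3, before any HRP or fluorophore, since completed amplification trees withstand it adequately. Bleaching ahead of the probes impairs staining, probably by damaging RNA, while bleaching last threatens the dyes. I will use fresh 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS for 30 minutes on a white lightbox, then rinse thoroughly. Evidence is thin, so I will first check control probe counts with and without treatment.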